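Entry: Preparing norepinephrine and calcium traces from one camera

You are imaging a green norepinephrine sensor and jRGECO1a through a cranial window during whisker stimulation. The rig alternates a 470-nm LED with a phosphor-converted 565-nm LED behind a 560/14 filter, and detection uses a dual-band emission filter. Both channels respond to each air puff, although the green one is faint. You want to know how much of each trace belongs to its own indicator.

**Likely causes.** Blue light excites jRGECO1a, so it is tempting simply to subtract some red from green. That assumes the red frames are pure. Your 565-nm LED also emits near 425 nm, where the 560/14 may no longer block. Any escaping violet excites the green sensor, whose emission reaches the camera. This dilutes red ΔF/F and adds sensor and hemodynamic fluctuations.

**Fix the excitation first.**

1. Look up both LEDs' full spectra and both filters' out-of-band transmission. Note whether any dichroic would remove violet.
2. Put a 450-nm longpass in series with the 560/14. Take 565-nm frames of a green-only sample before and after. If brightness falls by more than the filter's normal loss, you had a leak. Keep the filter in and reacquire affected sessions. How much leakage matters is poorly documented and depends on the sensor, so rely on this test.

**Then handle what remains.**

3. Measure buffer and each purified protein over a range of powers and exposures. Calculate energy as power × exposure, and R as off-peak energy divided by on-peak energy. At each R, subtract the buffer and fit off-peak against on-peak fluorescence. The slope is C, which you read off at your working R.
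4. Expect almost no green in the 565-nm frames, but a few percent to roughly a tenth of the red signal in the 470-nm frames. The longpass cannot change the latter.
5. Your faint green signal probably warrants F470(corrected) = F470 − C(red) × F565, applied before ΔF/F. Skip it if the subtracted term is comparatively small, because it adds noise and does not model hemoglobin absorption.

**Verify the result.**

6. Plot the cross-correlation for several C values. Suspect overcorrection if a negative notch appears at zero lag. Remaining positive correlation may be biological, so test it with a nonbinding sensor instead of tuning it away.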